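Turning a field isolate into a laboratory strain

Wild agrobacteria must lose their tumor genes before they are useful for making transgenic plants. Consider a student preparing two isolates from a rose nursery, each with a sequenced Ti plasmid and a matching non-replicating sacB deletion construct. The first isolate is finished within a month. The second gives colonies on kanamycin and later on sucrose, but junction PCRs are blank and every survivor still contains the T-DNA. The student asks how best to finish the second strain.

Rebuild the donor on a plasmid that replicates in Agrobacterium, and mark the replacement cassette and the backbone with different colors. The blank junction PCRs point to a missing first crossover, which neither harsher counterselection nor picking more sucrose survivors can supply. A non-replicating donor has only a brief chance to integrate, and that may suffice in one isolate but not another. A maintained donor should have many generations. Since it confers resistance without recombining, the colors are needed to recognize replacement.

Begin by plating the untransformed isolate on the intended antibiotics, as natural kanamycin resistance can imitate integration. Take a pVS1 vector without T-DNA borders and insert two arms of roughly 1 kb from beyond the outermost borders of the target. Between them goes a cassette of spectinomycin resistance and sfGFP, bounded by FRT sites in the same orientation. Outside them go sacB, another resistance gene and eforRed.

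Electroporate, and incubate for three days at 28°C on spectinomycin, initially 100 µg/mL. Give about eight transformants a night in separate tubes of drug-free medium. This allows the plasmid to be shed, which may happen poorly if colonies go straight to sucrose. Spread the cultures on M9 containing spectinomycin and 10% sucrose to select for the cassette and against the backbone.

Some survivors escape sacB and turn red. Choose those that are only green, restreak on the same agar, and wait for any late color. Verify replacement using primers outside both arms.

Next, excise the cassette with an unstable Flp plasmid, which should abolish fluorescence and shorten the PCR product, leaving one FRT scar. Grow without antibiotics and replica-plate to confirm curing. Finally, sequence the genome to check the deletion and the remaining Ti plasmid, confirm loss of gall formation alongside the parent, and test reporter delivery separately.

The design has little track record across strains, so judge the screening effort from your own first plates.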